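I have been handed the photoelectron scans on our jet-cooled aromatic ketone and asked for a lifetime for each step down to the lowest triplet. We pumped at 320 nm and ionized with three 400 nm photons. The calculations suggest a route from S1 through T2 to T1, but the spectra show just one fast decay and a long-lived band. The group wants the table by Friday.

Most people would fit one decay and say that T2 empties faster than it fills. But I could get the same data from a slow T2 that our probe cannot see. Ionization tends to remove the excited electron and preserve the hole, so a deep hole leads to a high cation state.

I need each state's dominant configuration, with triplets calculated separately. Any triplet lacking a low-lying singlet counterpart worries me most, because seeing the singlets cannot vouch for it. I will remove the excited electron, identify the resulting cation state, and estimate the electron energy as eKE ≈ 9.3 eV − [E(cation) − E(excited state)], both at the excited state's geometry.

If that is negative or marginal, finer delays will not help. I will request an extreme-ultraviolet probe and inspect high binding energies. Meanwhile, I can run transient absorption at 320 nm in cyclohexane and look for one band decaying as another rises, labeling any lifetimes as solution values. The orbital argument is only an inference until tested, so Friday's table will list T2 as undetermined.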